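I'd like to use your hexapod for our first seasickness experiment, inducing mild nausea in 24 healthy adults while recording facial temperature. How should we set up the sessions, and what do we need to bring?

I'm an AI and have no hexapod, so you'll need a host, such as a university motion lab. Ask about stroke, payload and ethics requirements.

I'd start with heave near 0.2 Hz, with no outside view, for up to 30 minutes. Many hexapods manage only about 0.2 m/s² RMS there, so pilot with four people and add roll or pitch if needed. Allow 15 minutes of acclimatisation at 22 °C, five of baseline and 20 of recovery. Collect Misery Scale ratings every minute and whenever symptoms change, stopping at 6 (slight nausea) or on request. Slight nausea can become retching or vomiting within seconds. Rates are uncertain, so plan for this in up to a quarter of participants, and tell volunteers and your host. Screen for susceptibility, vestibular disorders, pregnancy and medication.

Bring a radiometric thermal camera, rigid platform mount, temperature reference, laptop, synchronisation cable, consent forms, sick bags to keep in hand, a cleaning kit and water. Keep airflow off the face and have participants remove glasses, which block thermal infrared.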